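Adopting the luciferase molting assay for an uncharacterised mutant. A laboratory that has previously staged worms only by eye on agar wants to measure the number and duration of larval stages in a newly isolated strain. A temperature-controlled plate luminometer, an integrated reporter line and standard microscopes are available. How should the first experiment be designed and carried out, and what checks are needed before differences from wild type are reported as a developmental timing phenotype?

Start with a simple comparison of mutant and wild type, recorded from hatching to adulthood. Backcross the mutant about four times, cross in the constitutive luciferase reporter, and keep both strains well fed for three generations.

Place single embryos in a white 384-well plate, each in 90 µl of S-basal with cholesterol, OP50 at an OD600 of about 0.9, and 100 µM D-luciferin. Intersperse 30 to 50 animals per genotype with some blanks, avoid the edges, and use a breathable seal. Read for 0.5 seconds every ten minutes at 20 °C for 96 hours, longer if the mutant is slow. Pilot with wild type first, because readers can run warm.

Signal rises at hatching and drops when feeding stops during each molt, so wild type should give four troughs. Measure molts and intermolts separately, and inspect the wells afterwards for dead, ruptured or multiple animals. If a steep rise replaces a trough, check that animal's head and vulva by DIC, since it may have attempted the molt and failed to shed its pharyngeal cuticle, a defect that may not show on agar.

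Before reporting, repeat on three independent days, treat runs as the replicates, and list exclusions by genotype. Express stages as fractions of total development to separate general slowness from stage-specific changes. Confirm missing or extra molts on agar by watching for shed cuticles, since troughs only show feeding pauses. Finally, link the phenotype to the gene by rescue or a second allele, and check seam cells and alae by DIC before calling it heterochronic.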